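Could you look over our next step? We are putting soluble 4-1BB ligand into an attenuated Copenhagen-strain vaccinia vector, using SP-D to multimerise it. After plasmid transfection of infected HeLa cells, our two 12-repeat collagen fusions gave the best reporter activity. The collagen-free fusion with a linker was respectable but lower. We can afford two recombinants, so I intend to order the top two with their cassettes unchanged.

Give the second slot to the collagen-free linker fusion. Both collagen designs could express poorly once inserted into the genome, enough to reverse your ranking even with unchanged cassettes and cells. The evidence is limited, so keep your leader too, and build them simultaneously.

Using sequenced, titred stocks, infect HeLa cells at matching multiplicity and collect at the same hour. Score each supernatant by the dilution factor giving a set, unsaturated reporter response. Pick the virus that consistently scores higher, regardless of its plasmid rank, and confirm that it grows like empty vector.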